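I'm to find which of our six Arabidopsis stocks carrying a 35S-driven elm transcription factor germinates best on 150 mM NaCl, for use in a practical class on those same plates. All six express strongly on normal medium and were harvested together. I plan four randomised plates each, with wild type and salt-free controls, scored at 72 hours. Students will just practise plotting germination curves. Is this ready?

Seed age would be the first concern, but the common harvest settles it.

Expression is known only without salt, and a 35S transcript can fall under stress, making a protective gene seem worthless. That could well happen here. It causes an error, though, only if I discard lines on their unstressed expression or judge the gene by their failure.

I'm doing neither. Every stock gets tested, and I only want the best germinator under the class conditions. Any transcript loss is already included in that performance, so measuring it couldn't change my choice. I'll run the plates as planned and hand over the winner.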